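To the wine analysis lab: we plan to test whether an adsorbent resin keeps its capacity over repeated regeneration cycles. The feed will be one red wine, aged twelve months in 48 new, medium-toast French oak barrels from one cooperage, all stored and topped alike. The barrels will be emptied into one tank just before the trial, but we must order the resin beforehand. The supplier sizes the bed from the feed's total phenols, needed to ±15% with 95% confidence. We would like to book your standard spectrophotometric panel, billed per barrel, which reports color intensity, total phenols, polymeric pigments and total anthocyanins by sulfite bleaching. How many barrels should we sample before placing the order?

The resin will see the blended tank, so the number we need is the average of 48 barrels. With similar fill volumes, each contributes equally. How many we sample depends on how much total phenols vary between barrels, compared with your fairly generous 15% allowance.

What could make one barrel unlike its neighbor? The wine, cooperage, toast, age and handling are shared, leaving mainly wood grain and oxygen entry. These can noticeably change oak aromas, but most phenols in a red wine come from the grapes, and every barrel started with the same supply. Even a sizable difference in oak extraction moves the total only a little.

The panel's other readings could mislead us here. Anthocyanins and pigments respond to oxygen and sulfite, so they may scatter more and need more barrels for equal precision. But the supplier does not use them, and anthocyanins that join polymers still largely count as phenols. Evaporation should be similar under common storage and topping, and blending just before the trial leaves little time for further change.

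I would therefore expect a standard deviation of around 3 to 5% of the mean, which is a planning assumption. Take the upper figure. One barrel gives no estimate of scatter, and two estimate it so poorly that the 95% interval is very wide. With three, the margin is the small-sample multiplier of 4.3, times 5%, divided by the square root of three, or about 12%. That meets the requirement, and sampling a dozen would buy precision the supplier has not asked for.

Book three barrels, chosen at random from the 48, and size the order from their mean total phenols. Before sending that figure, check that the standard deviation of the three results is no more than about 6% of their mean, which is what your limit allows. I am fairly confident that three will pass this check, and very confident that their average will lie within 15% of the tank's value.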